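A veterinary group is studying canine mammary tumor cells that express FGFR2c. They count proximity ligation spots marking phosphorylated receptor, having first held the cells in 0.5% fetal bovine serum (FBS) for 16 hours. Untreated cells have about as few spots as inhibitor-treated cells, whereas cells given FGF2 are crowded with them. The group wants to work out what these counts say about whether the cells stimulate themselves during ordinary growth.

Begin with a simple model of spots per nucleus:

P = B + R × f(C(s) + M(s) + A).

Here B is background, R is the maximum receptor signal, and f rises from zero toward one with ligand. C(s) is cell-made ligand at serum level s, M(s) is activating material from serum, and A is added FGF2.

Starvation is meant to remove M and expose C. This assumes that C is independent of serum. If FGF2 production needs serum, both terms shrink and P approaches B, just as it would without any loop. A large A raises P in either case, so the positive control cannot separate the explanations. The design follows from this ambiguity.

1. **Preserve C.** Grow cells in 10% FBS for about 48 hours to 60–70% confluence. Wash, then keep the main arm in fresh 10% and a comparison arm in 0.5% for 16 hours.
2. **Estimate the floor and ceiling.** Finish each arm with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both agents, always with 5 µg/mL heparan sulfate. Near saturation, A will add little.
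3. **Measure P.** Fix in 4% paraformaldehyde for 30 minutes. Use FGFR2 and phospho-FGFR antibodies validated for dog, with single-antibody controls.
4. **Observe C independently.** Stain unstimulated wells in both arms for FGF2. A joint fall in staining and basal P, with added ligand restoring P, suggests an interrupted loop. The starved negative is credible only if ligand expression is preserved.
5. **Separate C from M.** Test whether full-serum signal survives washing and 30 minutes in low serum. Identify the ligand with overnight anti-FGF2 versus matched IgG, titrating from 25 µg/mL and using a species the probes ignore. Establish its source by FGF2 knockdown.

The model does not say that C must fall. That behavior has only narrow support, from endometrial cancer cells, and other cell types can behave differently. Step 4 checks it in these dog cells.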